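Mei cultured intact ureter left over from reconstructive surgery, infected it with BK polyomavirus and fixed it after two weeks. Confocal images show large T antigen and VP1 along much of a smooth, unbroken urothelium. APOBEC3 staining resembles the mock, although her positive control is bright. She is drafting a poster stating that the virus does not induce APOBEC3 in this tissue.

**Is her statement justified?**

It is not. Viral proteins precede detectable APOBEC3, which accompanies lysis and the extrusion of infected cells. Her undisturbed epithelium has probably not reached that stage.

**What should she change?**

She should fix the next infected and mock pair near day 21. Evidence for the exact day is slim, so she must confirm that VP1-positive cells are leaving the surface.

**Which cells should then stain?**

Mostly the virus-negative cells surrounding those departing cells should stain, so she should count them as a separate group.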